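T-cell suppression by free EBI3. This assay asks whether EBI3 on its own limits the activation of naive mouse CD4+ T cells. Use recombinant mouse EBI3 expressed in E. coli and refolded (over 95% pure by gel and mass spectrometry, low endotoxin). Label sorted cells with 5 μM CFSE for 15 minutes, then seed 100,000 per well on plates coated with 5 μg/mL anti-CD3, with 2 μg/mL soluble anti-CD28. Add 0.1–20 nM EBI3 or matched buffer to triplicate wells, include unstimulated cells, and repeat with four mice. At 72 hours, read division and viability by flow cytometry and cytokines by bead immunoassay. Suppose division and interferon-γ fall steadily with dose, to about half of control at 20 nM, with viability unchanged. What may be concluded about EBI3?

The first consideration is what accompanies the protein. Traces of IL-27 or IL-35 could matter at these doses, and 95% purity alone would not exclude them. However, E. coli expressing only EBI3 has no source of p28 or p35, so this explanation fails.

Refolding can leave additives, aggregates and some endotoxin. Matched buffer covers the additives, while low endotoxin is unlikely to halve the response of sorted naive T cells. Nonspecific toxicity fits poorly with unchanged viability.

The remaining materials could matter if they interacted with EBI3. CFSE can slow division, but all wells share the same labelling. EBI3 could compete for the coated plastic, but 20 nM is only about 0.5 μg/mL, negligible beside the protein in ordinary serum-containing medium, and the anti-CD3 is already adsorbed.

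The result therefore supports the conclusion that EBI3, supplied without a partner subunit, dose-dependently limits proliferation and interferon-γ output of activated naive mouse CD4+ T cells in vitro, by about half at 20 nM, without detectable killing. Lower interferon-γ may partly reflect fewer cells. The assay does not identify the receptor, establish whether EBI3 engages a partner made in the culture, or show the same role in vivo.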